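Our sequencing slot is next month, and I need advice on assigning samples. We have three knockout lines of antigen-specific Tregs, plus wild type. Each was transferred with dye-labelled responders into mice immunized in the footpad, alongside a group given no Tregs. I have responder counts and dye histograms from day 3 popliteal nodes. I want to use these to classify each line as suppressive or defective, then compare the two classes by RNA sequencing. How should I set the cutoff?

Hold off on a cutoff, because these data could swap your classes and spoil the sequencing comparison. Functional Tregs seem both to restrain division and to keep divided responders from leaving. Their nodes may look highly proliferative, while a defective line that lets cells escape could look suppressive.

Establish the labels this way first.

1. Use responder-only mice to find the days covering first divisions, appearance in the spleen and shrinking node counts. Days 3 to 5 are a starting guess.
2. On each of those days, take at least three to five mice from every group.
3. Record absolute responder numbers, dye profiles and apoptosis in popliteal node, spleen, footpad and a remote node, leaving transferred Tregs out of the gate.
4. Call a line suppressive when the time course shows less division and fewer responders across sites without increased death. Record accumulation in the node with depletion elsewhere separately, as possible retention.

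The retention evidence is narrow and may not carry over to immunization, so check the wild-type pattern against the no-Treg group before classifying any knockout.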